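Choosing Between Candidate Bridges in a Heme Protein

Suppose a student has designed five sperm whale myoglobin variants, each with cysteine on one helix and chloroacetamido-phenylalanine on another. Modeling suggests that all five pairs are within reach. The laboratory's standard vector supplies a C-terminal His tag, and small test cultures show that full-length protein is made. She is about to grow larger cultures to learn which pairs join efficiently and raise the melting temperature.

She should first remove the tag from the coding region. Although it conveniently selects full-length chains, tagging followed by nickel purification can yield covalent dimers and oligomers from well-designed variants, leading her to reject them. The evidence is narrow and does not distinguish tag, resin and buffer effects. Preparing one variant both ways provides a check.

Cells containing untagged myoglobin are lysed in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0. The cleared extract is bound to SP Sepharose Fast Flow and eluted with a 60-minute linear gradient to 500 mM NaCl at 1 mL/min. Fractions free of truncated protein are concentrated and incubated overnight near pH 8.5, which encourages the remaining bridges to form. The buffer is then changed to 50 mM potassium phosphate, pH 7.0.

The positions can now be compared. A long-range bridge speeds migration on SDS-PAGE, and closure removes 36 Da. Some dimer may persist and can be separated on Superdex 75. Heme content and activity should be measured along with melting temperature, since a closed bridge is not always beneficial.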